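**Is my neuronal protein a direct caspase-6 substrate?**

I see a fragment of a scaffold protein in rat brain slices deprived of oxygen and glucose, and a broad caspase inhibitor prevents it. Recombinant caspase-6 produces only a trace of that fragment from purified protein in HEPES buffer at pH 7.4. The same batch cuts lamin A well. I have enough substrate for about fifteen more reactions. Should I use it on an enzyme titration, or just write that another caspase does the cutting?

Crediting another caspase now could discard the right enzyme because it was tested at the wrong pH. Oxygen-starved brain tissue acidifies, and good lamin cleavage does not show that your buffer suits the scaffold.

Gasdermin E illustrates the risk. Its cleavage by caspase-8 is feeble under standard conditions and considerably stronger at pH 6.5. The cut falls at caspase-3's own site, Asp270, and acidified cells apparently skip caspase-3. Support for this is still sparse, and it does not predict how your pair will behave.

Spend six reactions on pH 7.4, 7.0 and 6.5, each with 2 µM scaffold, with or without 100 nM caspase-6. Use 25 mM each of MES and HEPES, adjusted at 37 °C, and compare the fraction cleaved at 0, 30 and 120 minutes. Add inhibitor and cleavage-site mutant controls at 6.5, and run lamin A at both extremes to see whether any change is substrate-specific.

Then measure intracellular pH in the deprived slices and titrate enzyme at that value. Deplete candidate caspases individually, since different enzymes can leave identical fragments.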